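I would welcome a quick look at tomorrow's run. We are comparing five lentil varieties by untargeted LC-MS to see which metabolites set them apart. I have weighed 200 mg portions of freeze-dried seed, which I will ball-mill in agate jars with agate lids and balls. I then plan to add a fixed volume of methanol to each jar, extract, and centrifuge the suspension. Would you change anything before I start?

Go ahead as planned. I would have you transfer and reweigh the dry flour if you were using steel beads in plastic tubes, where scratched walls release contaminants into the solvent. Your milling surfaces are all agate, so that cause is absent, and adding methanol to the jar recovers the flour stuck to its sides. Clean and dry the jars between samples, and take seed-free blanks through the whole procedure. Retain features at least three times as intense as the blank, normalize to the seed mass you weighed in, and compare varieties.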